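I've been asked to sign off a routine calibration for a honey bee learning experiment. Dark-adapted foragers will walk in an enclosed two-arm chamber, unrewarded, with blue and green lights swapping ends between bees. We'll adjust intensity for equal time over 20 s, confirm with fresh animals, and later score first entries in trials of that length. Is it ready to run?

A favourite end of the chamber is the obvious worry, but swapping the lights covers that.

I pause longer over time being a composite of arrivals and stays, since opposed components can add up to apparent indifference. A receptor that both stimulates and inhibits production of a cell's messenger can seem inactive for that reason. With bees, this needs one light to hold them substantially longer, so that it gets dimmed until few choose it. That probably explains why time-matched UV draws only about a third of first entries.

Our pair, though, is blue and green. In confined, dark-adapted foragers like ours, matching these two on time also balances first choices and occupancy throughout the trial. I'll approve the plan as written: find the equal-time ratio, confirm it, and start.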